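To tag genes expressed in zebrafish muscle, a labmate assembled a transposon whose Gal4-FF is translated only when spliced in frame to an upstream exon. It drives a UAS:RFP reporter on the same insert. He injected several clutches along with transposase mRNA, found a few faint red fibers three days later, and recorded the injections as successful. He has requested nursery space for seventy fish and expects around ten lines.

Expecting ten lines overlooks the real chance of getting none. Faint fibers are a warning, because Gal4-FF made only as an endogenous fusion may be too weak to detect, and more fish may not help. He should default to Gal4-VP16, which has caused no evident harm in this format. As experience is limited to one backbone, he should first inject the two side by side, using 25 pg of plasmid with and without 25 pg of transposase mRNA. If identical day-three imaging shows Gal4-FF is dimmer, only the brightest 20–30% of Gal4-VP16 embryos should enter the nursery.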